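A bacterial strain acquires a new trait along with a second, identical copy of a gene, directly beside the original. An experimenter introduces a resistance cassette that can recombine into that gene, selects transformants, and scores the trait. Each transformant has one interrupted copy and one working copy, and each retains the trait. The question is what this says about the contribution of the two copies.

Suppose only copy two drives the trait, and it receives a fraction q of recovered insertions. All n independent transformants then retain the trait with probability (1 − q)^n. Identical sequence does not guarantee that q is one half. As q approaches zero, that probability approaches one, exactly as redundancy predicts.

Phenotypes alone therefore cannot separate these explanations. Locate every insertion by PCR anchored outside the duplication or across its junction. If one copy was never hit, try position-specific targeting or test its upstream region with a reporter. Only disrupting it can establish necessity.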